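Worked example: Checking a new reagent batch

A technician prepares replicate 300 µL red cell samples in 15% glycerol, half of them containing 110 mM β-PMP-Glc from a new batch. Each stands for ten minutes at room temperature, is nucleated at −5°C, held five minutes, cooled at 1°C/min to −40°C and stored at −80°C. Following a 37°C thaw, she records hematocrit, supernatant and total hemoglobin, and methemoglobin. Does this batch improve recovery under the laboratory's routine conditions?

A direct comparison of the two groups answers the question. Such comparisons can misrepresent this glucoside when cells meet it only on ice or are frozen immediately, since it can then depress recovery some 10–20 percentage points beneath the control. A halved concentration can likewise turn protection into damage. These samples, however, received the full 110 mM for ten minutes at room temperature, and the controls were handled alike. The ordinary analysis applies.

First, convert each tube's readings to percent integrity, 100 × [1 − (1 − H) × S/T], where H is fractional hematocrit, S is supernatant hemoglobin and T is total hemoglobin. Next, subtract the control mean from the additive mean and calculate a confidence interval from the replicates. Finally, inspect the methemoglobin values, since an unbroken cell may still contain oxidized hemoglobin.

A clear increase without extra oxidation supports using the batch for this laboratory procedure. If no increase appears, the technician should report that finding as it stands. She has no reason to attribute it to missing preincubation.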